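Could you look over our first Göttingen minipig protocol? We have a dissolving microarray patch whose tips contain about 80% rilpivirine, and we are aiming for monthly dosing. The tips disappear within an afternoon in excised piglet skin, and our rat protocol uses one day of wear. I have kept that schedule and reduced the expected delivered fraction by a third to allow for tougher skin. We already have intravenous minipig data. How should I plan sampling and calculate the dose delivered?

Settle wear time in living minipigs first, because one day may leave almost no depot. Tips packed with poorly soluble drug can take days to hydrate and detach there, and anything still attached comes off with the patch. Your estimate could be more than twenty times too high. Water supply is a plausible reason: excised skin is soaked and rat skin is thin, while minipig skin is thick and lacks eccrine sweating under a dressing.

1. Pilot your final patch and dressing for 24, 48 and 96 hours. If you cannot run a pilot, build these arms into the main protocol.

2. Put every removed patch under a microscope, then assay it along with its dressing and skin wipes. Surviving tips and high residual drug mean you should test longer wear. Image insertion in vivo if you can, since shallow penetration looks similar.

3. Draw blood just before removal, at short intervals afterward, daily through the first week, and weekly thereafter. A prompt fall suggests little depot. Make the assay cover delivery from below 1% to about 60%.

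4. Calculate the absorbed fraction as F = (patch AUC / loaded dose) / (intravenous AUC / intravenous dose), with AUC being the area under the plasma curve. Deconvolution also works. Multiply F by the load to get the absorbed dose, and assay application-site skin for unabsorbed drug.

5. Report load minus residual only as an upper bound, because missing drug has not necessarily entered the animal.

6. Adopt the shortest tolerated wear at which the tips have gone, residual drug has leveled off and plasma exposure continues after removal.

The evidence behind this advice is limited, so treat 48 hours as a starting point for your pilot. Check the monthly interval too, since exposure lasting months in rats may last only days or weeks in minipigs.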